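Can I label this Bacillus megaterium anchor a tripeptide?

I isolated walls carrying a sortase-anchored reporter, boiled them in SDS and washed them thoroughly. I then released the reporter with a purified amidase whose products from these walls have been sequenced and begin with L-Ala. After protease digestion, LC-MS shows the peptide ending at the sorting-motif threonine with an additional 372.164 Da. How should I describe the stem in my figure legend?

Yes, call it the tripeptide. That mass becomes ambiguous when L-Ala might have been removed, either by hydrolases in intact cells or by a lysin whose specificity is merely predicted. A tetrapeptide missing its first alanine then gives the same formula.

Your digest used walls stripped of enzyme activity, and its cut is already established, so the usual reading holds. Ala (71.0371), Glu (129.0426) and meso-diaminopimelate (172.0848) account for the 372.164 Da. Describe positions 1–3 with L-Ala first, noting that stereochemistry follows known wall chemistry.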